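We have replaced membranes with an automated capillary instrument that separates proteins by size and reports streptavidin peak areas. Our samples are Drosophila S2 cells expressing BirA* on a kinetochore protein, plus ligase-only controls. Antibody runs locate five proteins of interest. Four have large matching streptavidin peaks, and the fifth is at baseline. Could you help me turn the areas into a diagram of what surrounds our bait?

A diagram drawn straight from those areas would banish the fifth protein to the outside, although it could be touching your bait. Capillaries measure the same labeling that blots do, so peak area roughly follows local amount × proximity factor × ability to accept biotin. A low final term can erase a close neighbor. Dictyostelium γ-tubulin, for instance, takes little biotin even from a ligase fused to it, while adjacent scaffolds take plenty. That knowledge is qualitative and comes from another organism, so test your case directly.

1. Make the fifth protein the bait, and verify that it still reaches kinetochores. This is the step that matters most.

2. Use antibody runs to locate the new fusion, its endogenous form and your original bait. Compare their streptavidin peaks with the control.

3. Accept a large, specific peak for the original bait as support for proximity. Small peaks for both forms of the fifth protein would then point to a poor substrate. A large self-peak would raise tag position or abundance as explanations.

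4. Connect proteins that label specifically in either direction, mark double negatives as undetermined, and leave distances off the diagram.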